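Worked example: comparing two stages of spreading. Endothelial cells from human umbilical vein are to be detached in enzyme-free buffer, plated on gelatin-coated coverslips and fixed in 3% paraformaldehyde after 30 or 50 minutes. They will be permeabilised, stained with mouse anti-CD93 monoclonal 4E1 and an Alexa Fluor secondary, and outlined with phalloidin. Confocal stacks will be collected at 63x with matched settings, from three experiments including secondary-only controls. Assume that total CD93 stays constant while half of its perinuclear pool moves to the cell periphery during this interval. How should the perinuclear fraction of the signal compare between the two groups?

With matched, unsaturated settings, background-subtracted fluorescence summed through the stack is approximately proportional to the amount of CD93. Permeabilisation makes both pools accessible, and phalloidin supplies the boundary for the whole-cell total. Since that total is constant, halving the perinuclear pool halves the perinuclear fraction.

Could 4E1 be reporting some other protein? Secondary-only controls would not reveal that. However, to hide the shift, a cross-reacting protein would have to contribute much of the perinuclear signal or move in the opposite direction. Endothelial cells express CD93 abundantly, and nothing here suggests such binding by this monoclonal. A little stationary off-target staining would be shared by both groups and would only soften the decrease slightly.

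The perinuclear fraction at 50 minutes should therefore be about half its value at 30 minutes. For example, a starting fraction of 40% would fall to roughly 20%, with the other 20% of the total appearing at the periphery and the integrated signal per cell remaining unchanged.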